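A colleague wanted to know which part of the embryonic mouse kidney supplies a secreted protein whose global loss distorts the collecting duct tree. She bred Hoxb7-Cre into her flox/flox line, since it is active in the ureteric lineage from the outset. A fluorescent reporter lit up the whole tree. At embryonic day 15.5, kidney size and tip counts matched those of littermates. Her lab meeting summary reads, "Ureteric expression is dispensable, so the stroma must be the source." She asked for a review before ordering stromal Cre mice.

The only evidence of deletion here is a reporter, which records recombination at its own locus. Her allele may recombine less readily, and escaping cells could secrete enough protein for the whole tree. Even an early, trusted driver can miss a phenotype that a later one exposes. I recommend these steps.

1. Measure loss in ureteric cells during branching, using sorted cells or an in situ probe within the floxed exon. If a fraction p of alleles is deleted, the fraction of null cells lies between max(0, 2p − 1) and p. At p = 0.7, between 30% and 60% of cells keep a working copy.

2. Repeat with an independent ureteric driver, even a later one, and include Cre-only controls. If deletion is incomplete, consider flox/null animals, which need only one recombination per cell. These first two steps matter most.

3. Let the global knockout guide the scoring. Measure angles and size-normalized spacing of identified branches, because a distorted tree can have a normal tip count.

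4. Examine several stages and report the fraction of embryos affected. Focus on branches formed after each driver switches on, since a late driver may spare the first generations.

5. If the drivers disagree, compare their deletion efficiencies and expression domains. Exclude deletion outside the ureteric lineage before assigning a defect to it.

6. Change the summary to: "No change in kidney size or tip number was detected in Hoxb7-Cre; flox/flox embryos at day 15.5. Because deletion may be incomplete, this does not exclude a ureteric requirement."

"Dispensable" must wait for timely, near-complete loss, preferably with two drivers agreeing, and covers only the stages and traits examined. Normal kidneys could then still reflect compensation, which combined deletions can test. A stromal phenotype would not exclude a ureteric role either.

Findings on missed phenotypes differ among labs, so she should check her own cross through step 1 before assuming either answer.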